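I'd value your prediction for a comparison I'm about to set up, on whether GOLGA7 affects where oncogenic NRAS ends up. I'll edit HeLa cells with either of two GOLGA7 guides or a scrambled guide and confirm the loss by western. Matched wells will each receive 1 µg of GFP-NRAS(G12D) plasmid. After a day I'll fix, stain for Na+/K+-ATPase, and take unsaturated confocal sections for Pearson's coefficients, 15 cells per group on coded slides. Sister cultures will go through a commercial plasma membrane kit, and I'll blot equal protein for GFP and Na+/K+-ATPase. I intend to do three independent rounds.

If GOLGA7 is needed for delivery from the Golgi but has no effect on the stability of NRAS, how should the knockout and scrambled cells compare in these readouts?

A delivery defect without a change in stability would redistribute GFP-NRAS(G12D) while leaving its amount per cell about the same. Both readouts measure the surface share, so they should move together, provided that each separates surface from internal protein well enough.

For imaging, the concern is that HeLa cells are thin at their edges, where internal GFP can blur into the Na+/K+-ATPase signal. This raises the floor of the Pearson's coefficient. To hide the effect, however, it would have to make a perinuclear accumulation resemble a surface outline, and confocal sections at a consistent height through the nucleus readily distinguish those patterns.

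For fractionation, commercial plasma membrane preparations carry some Golgi and ER, so retained NRAS can contribute to the surface fraction. Erasing the difference would require Golgi membranes to be recovered nearly as efficiently as plasma membrane. Partial carryover is more likely and would only shrink the difference. A Golgi marker such as GM130 would show its extent.

Equal plasmid also does not guarantee equal expression, and lower transfection in the knockouts could mimic reduced delivery on the blot. A large deficit with both guides is unlikely in matched cultures, and it would not explain a changed pattern within individual cells. Blotting the unfractionated input for GFP checks this directly.

Both knockout populations should therefore give lower Pearson's coefficients than scrambled cells, with a weaker GFP outline and more perinuclear signal consistent with Golgi retention. Their plasma membrane fractions should contain less GFP-NRAS, with similar Na+/K+-ATPase, giving a lower ratio of the two. Whole-cell GFP-NRAS should be about unchanged. The two guides should agree if their knockout efficiencies are similar, and some surface signal will probably remain because of incompletely edited cells, residual delivery and fraction carryover.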